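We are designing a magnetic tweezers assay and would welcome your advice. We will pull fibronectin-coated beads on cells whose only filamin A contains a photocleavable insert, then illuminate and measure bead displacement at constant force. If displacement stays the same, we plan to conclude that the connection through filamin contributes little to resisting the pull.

Steady displacement could also mean that filamin stayed connected. The warning comes from fibroblast talin, where PhoCl inserts fail to cause collapse under powerful violet light, but AsLOV2-Zdk2 frequently causes it within tens of seconds under faint blue pulses.

Reconnect two differently labeled filamin fragments through AsLOV2(V416L) and Zdk2. For this new protein, establish that the pair withstands your pull in darkness and releases under weak 458 nm pulses, looking for label separation. Run light-insensitive controls identically. Accept a negative result only from cells with release confirmed while the magnet pulls.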